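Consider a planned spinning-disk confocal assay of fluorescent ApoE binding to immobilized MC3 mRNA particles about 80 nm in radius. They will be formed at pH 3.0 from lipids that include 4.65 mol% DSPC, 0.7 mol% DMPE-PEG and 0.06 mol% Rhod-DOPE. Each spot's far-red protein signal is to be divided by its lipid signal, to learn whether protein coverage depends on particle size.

An unresolved spot sums the emission from all of a particle's fluorophores. For radius r and protein coverage σ, the protein signal is therefore

P ∝ σr².

Recovering σ requires a denominator proportional to r². Although Rhod-DOPE is a phospholipid, its signal when premixed into these particles approximately follows volume:

R ∝ r³.

The mRNA content also follows r³, which is why cargo per rhodamine is almost independent of size. For bound protein, however,

P/R ∝ σ/r.

Even with identical coverage, a particle of 100 nm radius would appear to have only 60% of the coverage of one of 60 nm radius, mimicking a preference for curved surfaces.

Atto-488-DMPE-PEG supplies the right denominator, because in this formulation its signal is roughly

A ∝ r², so that P/A ∝ σ.

Rhodamine still gives size, through

r₁/r₂ = (R₁/R₂)^(1/3).

Accordingly, make the particles with 0.35 mol% Atto-488-DMPE-PEG and 0.35 mol% unlabelled DMPE-PEG. Correct the channels for background and bleed-through, then plot P/A against the cube root of R.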